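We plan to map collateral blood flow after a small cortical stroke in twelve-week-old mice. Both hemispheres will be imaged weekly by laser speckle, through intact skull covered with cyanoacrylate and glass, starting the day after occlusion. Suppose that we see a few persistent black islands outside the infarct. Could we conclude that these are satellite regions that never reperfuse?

Not yet, because you would be looking through a layer that hardens whether or not you have finished correcting it. Such layers preserve any trapped air, and can develop further flaws as they dry. Those flaws stay put, so they can pass for lasting features of whatever lies beneath.

Here the layer is cyanoacrylate, and its artifacts look black in speckle flow maps, just as unperfused cortex does. With no image from before the stroke, you could overestimate the ischemic area and report glue defects as lesions.

Some labs get excellent cyanoacrylate windows, so check yours with a baseline map, and mask anything already obscured. For new animals, I would use the UV-cured adhesive NOA61, which stays liquid while you remove defects. Skip chemical pretreatment. Put a little in the center of the dry skull, lower the coverslip, fill from the edges, and remove every bubble under magnification. Only then shield the eyes and cure, for about two to five minutes at 310–330 nm, having tested the lamp on a spare drop.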